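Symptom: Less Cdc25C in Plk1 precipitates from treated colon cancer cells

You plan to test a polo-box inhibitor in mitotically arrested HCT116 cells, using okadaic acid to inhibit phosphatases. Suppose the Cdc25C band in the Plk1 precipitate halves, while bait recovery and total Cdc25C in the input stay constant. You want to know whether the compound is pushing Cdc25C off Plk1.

Diagnosis: Your input reports total Cdc25C, whereas the polo-box domain binds the phosphorylated form. A steady input does not show that this form survives. In arrested HeLa cells, Allopole reduces co-precipitation of phosphorylated Cdc25C, Bub1 and BubR1 by between about a third and over half even from drug-resistant Plk1, despite okadaic acid. Labs' results disagree, and the effect is not established for other lines or inhibitors, so test your own combination.

Check: Obtain a bait that demonstrably binds phosphopeptide and resists your compound. F559D serves for Allopole, but cannot be assumed to resist something that binds elsewhere. Process inhibitor and vehicle samples together, and calculate Cdc25C per unit of that bait. Repeated loss points to an indirect or off-target action.

If Cdc25C drops: Phosphorylated PBIP1 is the first substitute to try. Look for loss from wild-type bait with retention on resistant bait, although reduced priming by Plk1 could also give that pattern.

Resolution: Record that treatment reduces Cdc25C association. Decide whether the inhibitor blocks binding directly by testing its active form against purified polo-box domain and phosphopeptide.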